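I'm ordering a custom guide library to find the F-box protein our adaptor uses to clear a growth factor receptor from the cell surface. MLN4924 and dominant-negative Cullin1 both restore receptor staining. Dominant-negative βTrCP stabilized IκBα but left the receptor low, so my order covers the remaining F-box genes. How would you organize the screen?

Hold the order, because you may have excluded the answer. That construct can miss dependent targets at any tested dose despite protecting IκBα. Evidence for this is sparse, so check directly.

First, delete both βTrCP genes and restore each individually, since adaptors can prefer one, as Vpu prefers βTrCP2. Dependence means downregulation fades, then returns with add-back. Next, compare wild-type and ligase-binding-mutant adaptor across those lines, remembering that the mutant may lose other partners too. Screen only if downregulation survives a verified double knockout that rescues a known dependent target.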